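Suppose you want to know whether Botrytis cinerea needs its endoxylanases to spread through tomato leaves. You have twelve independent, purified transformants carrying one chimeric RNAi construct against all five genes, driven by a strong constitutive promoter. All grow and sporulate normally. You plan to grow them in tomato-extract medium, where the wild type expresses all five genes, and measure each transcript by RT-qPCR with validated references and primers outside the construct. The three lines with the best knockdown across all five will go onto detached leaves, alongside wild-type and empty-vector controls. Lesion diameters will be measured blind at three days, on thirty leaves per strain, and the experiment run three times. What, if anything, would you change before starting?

The construct first has to be present and transcribed throughout the fungus. Untransformed nuclei could dilute it, but your lines are purified. An insertion could damage something needed for infection, but three independent lines are unlikely to share that accident, and normal growth and sporulation argue against general sickness.

The RNA is then cut into small fragments shared among five targets, so silencing may be uneven. Screening twelve lines for all five transcripts handles that, and your primers will not mistake construct RNA for message. Off-target silencing remains possible, though I would not redesign a construct without a reason to suspect it.

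The chosen lines then leave the medium and enter a leaf, and here your measurements of silencing stop. Tomato extract supports expression of all five genes, but it need not reproduce the induction caused by intact cell walls, local sugar depletion and a responding host. The constitutive promoter supplies silencing RNA without regard to demand. If a target is induced much more strongly during infection, or rises to compensate for the others, a good knockdown in the flask could be a poor one in the lesion.

Whatever message survives becomes secreted enzyme, which can accumulate and keep cutting xylan. A modest remainder might be enough for normal spread. Your blinding and replication should measure lesions well, but unchanged lesions could then mean either that the enzymes are dispensable or that they were still there.

I would keep the screen and infection design, and add one measurement. Collect lesion margins from parallel leaves at about two days, while they are expanding, and measure all five transcripts in the three lines and both controls, normalised to fungal reference genes that are stable during infection. Treat unchanged lesions as informative only if silencing holds there, and even then as showing tolerance of that degree of reduction. I cannot say that silencing will weaken in the leaf, but I am confident that the risk justifies the extra samples, because your conclusion depends on it.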